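A seaweed chemist naturally assumes that whatever calcium precipitates from an extract is alginate. After a mild extraction, however, the pellet also holds other polysaccharides, and its weight can greatly exaggerate the yield.

A biochemist likewise reads the falling signal from a sensor chip as ligand letting go. But some enzymes, when crowded on the chip, probably assemble and cut their ligand, so departing fragments inflate the apparent release rate. Both workers credit one contributor with a shared total.

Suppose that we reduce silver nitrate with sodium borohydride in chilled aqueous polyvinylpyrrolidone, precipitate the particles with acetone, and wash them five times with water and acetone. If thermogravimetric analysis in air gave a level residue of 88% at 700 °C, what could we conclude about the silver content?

A residue is another such total, since it includes everything that heat cannot remove. Acetone, like calcium, collects more than its target: spent borohydride becomes sodium borate, which can precipitate again at every wash. The balance, like the chip, cannot separate the contributions, so portions weighed out as 88% silver could deliver too little.

Because borate loses its water but stays in the pan, we can conclude only that the powder is at most 88% silver. Digest a weighed portion in nitric acid, measure silver by atomic absorption, and calculate doses from that fraction. If it falls short of the residue, analyse for boron and sodium.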